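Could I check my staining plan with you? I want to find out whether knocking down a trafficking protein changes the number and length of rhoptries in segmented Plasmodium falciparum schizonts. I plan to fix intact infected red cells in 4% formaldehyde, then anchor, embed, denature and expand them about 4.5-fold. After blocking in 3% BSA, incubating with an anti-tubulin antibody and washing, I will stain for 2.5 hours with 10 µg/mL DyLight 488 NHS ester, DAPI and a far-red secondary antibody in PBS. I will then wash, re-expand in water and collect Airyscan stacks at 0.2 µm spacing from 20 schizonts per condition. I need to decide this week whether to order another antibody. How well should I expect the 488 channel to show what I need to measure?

I start from what the dye reports, which is protein amines. Rhoptries are densely packed with protein, so after expansion they should stand out as paired clubs at each merozoite's apex.

I wonder first whether the BSA could spoil this, since it also reacts with NHS esters. But the gel is washed after blocking, and the staining solution is amine-free PBS, so I expect modest background at worst. Hemoglobin could also add haze in intact red cells, but a segmented schizont has consumed much of it, and the remainder lies outside the merozoites. The dye will label antibodies too, though decorated microtubules should look quite unlike rhoptry bulbs.

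Is the sampling fine enough? The steps correspond to 0.2/4.5 ≈ 0.044 µm before expansion, and rhoptries are several hundred nanometers long. Axial blur is coarser than that spacing, so neck tips will be less certain than bulbs, but three-dimensional tracing should work. Micronemes and dense granules are smaller and lack the club shape.

Now I picture a knockdown with fewer or shorter rhoptries and ask what else could look that way. Younger parasites could, although selecting fully segmented schizonts limits that. A trafficking defect might also leave rhoptries present but poorly filled, and therefore faint. I cannot exclude that, but an antibody against luminal cargo could fail for the same reason. Partial depletion should also show itself as dimmer bulbs, and the need for another marker only arises if such a phenotype appears.

So I would keep your plan and not order another antibody this week. I am highly confident that the 488 channel will show rhoptry number and length in controls, and fairly confident for the knockdown. If knockdown rhoptries look faint or missing, I would confirm with a rhoptry membrane marker before calling them shorter or absent.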